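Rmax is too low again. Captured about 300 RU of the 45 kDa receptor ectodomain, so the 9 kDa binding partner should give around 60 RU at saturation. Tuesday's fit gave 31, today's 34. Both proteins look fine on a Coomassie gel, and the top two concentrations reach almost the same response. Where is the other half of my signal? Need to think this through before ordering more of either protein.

My best bet is that only about half the captured receptor can bind. The arithmetic holds, 31 and 34 RU agree, and Coomassie says nothing about folding or accessibility. Around 55% activity is ordinary and usually leaves the kinetics valid. The top concentrations converge, so I'm near saturation, and inactive partner would shift the apparent KD without lowering Rmax.

Two things to check on paper first. Is 45 kDa just the sequence mass? If glycans bring it to 60 kDa, I should expect only about 45 RU. And does one partner bind a receptor dimer? That predicts 30 RU, with nothing missing.

Next I'll run a nonreducing gel for disulfide-linked aggregates, then size exclusion, ideally with MALS, and recapture the main peak. If Rmax per captured RU rises, the preparation was the problem. I'll also compare 100 and 300 RU captures, reading the level just before injection in case receptor is leaching. A better ratio at low density means crowding. If neither helps, I'll try another tag or reverse the orientation.

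No order yet. If the 1:1 fit is clean and KD holds across densities, I'll report it with the active fraction and move on.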